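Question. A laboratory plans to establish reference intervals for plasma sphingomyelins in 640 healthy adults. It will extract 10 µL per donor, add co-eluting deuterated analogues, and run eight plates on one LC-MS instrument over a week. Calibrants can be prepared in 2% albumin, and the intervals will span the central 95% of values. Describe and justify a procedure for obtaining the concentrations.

Model answer. Every value will be a ratio to a control, and ratios obtained under different circumstances will be treated as equivalent. Division removes only those disturbances that affect both terms proportionally. Anything else enters the result. In yeast repair assays, for example, a control plasmid can yield few or no colonies in one mutant, probably because of its telomere repeats, so dividing by its count exaggerates that mutant's repair.

Here the control is the deuterated analogue, and the circumstance that varies is the day. With one calibration, each result is multiplied by roughly the current slope over the original slope. Movement either way would be mistaken for variation among donors, widening and displacing the intervals.

Such movement does occur, especially with sphingolipids, and co-elution of a labelled analogue is no guarantee against it. Its cause is unknown. The laboratory should randomise donors and inject a full calibration series with every plate. It should fit each as R = a + bC, weighted 1/C, where R is area ratio and C is concentration. Each sample is then calculated as (R − a)/b from the acceptable curve closest in injection time. About six pooled quality controls per plate, converted likewise, should show no trend or jumps before the intervals are calculated.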